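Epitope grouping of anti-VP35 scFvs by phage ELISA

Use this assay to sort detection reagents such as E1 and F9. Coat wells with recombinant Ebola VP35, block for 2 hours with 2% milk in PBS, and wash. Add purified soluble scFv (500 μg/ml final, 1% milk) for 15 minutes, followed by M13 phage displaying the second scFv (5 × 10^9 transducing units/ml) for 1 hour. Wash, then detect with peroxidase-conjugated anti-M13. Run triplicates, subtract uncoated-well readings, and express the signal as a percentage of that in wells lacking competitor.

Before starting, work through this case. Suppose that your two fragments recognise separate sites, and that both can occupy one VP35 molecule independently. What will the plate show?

An scFv has a mass of roughly 28 kDa, so 500 μg/ml is about 18 μM. Phage at 5 × 10⁹ transducing units/ml correspond to about 8 pM, making the competitor's nominal excess roughly two millionfold. A well holds perhaps a few picomoles of VP35, against about 1,800 picomoles of soluble scFv in 100 μl. The competitor will therefore not run out and, at ordinary affinities and binding rates, will fill its own sites well within 15 minutes. If binding is independent, however, this changes neither the number of sites available to the phage nor their affinity.

So much scFv might conceivably inhibit non-specifically. Yet 0.5 mg/ml is small beside the roughly 3.5 mg/ml of protein in 1% milk, the surface is already blocked, and this concentration causes negligible crowding or viscosity. Mimicking a shared site would require the loss of half or more of the signal, which is unlikely without a badly aggregated or sticky preparation. Nothing here suggests one.

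The phage is also much larger than a free fragment, raising the possibility of obstruction. However, it is a filament only about 7 nm wide, carrying its scFv at the tip on flexibly linked pIII. Two sites that accommodate both fragments independently will usually remain accessible in this format.

The plate should show about 100% of the no-competitor signal, within ordinary well-to-well variation. The bound soluble fragment is invisible to anti-M13, so it adds no signal. Each fragment should strongly suppress its own phage, confirming that the competitor is active, while the unchanged cross-pair signal places the two in separate epitope groups.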